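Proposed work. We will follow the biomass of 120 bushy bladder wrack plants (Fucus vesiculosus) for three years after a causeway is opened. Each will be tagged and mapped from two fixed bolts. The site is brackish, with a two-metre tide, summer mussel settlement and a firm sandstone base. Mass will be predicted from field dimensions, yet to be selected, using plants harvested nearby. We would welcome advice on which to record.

Review. Lost tags are the usual complaint about such studies, but your mapping will let you identify plants anyway.

I would think harder about letting the space a specimen occupies stand for its own substance. Whenever something else can add to a measurement, assigning all of it to the target gives too much. Polymer biodegradation is overstated like this when every bit of carbon leaving solution is deemed eaten, although some probably just adheres to sludge or glassware.

If you select by calibration fit, you may well choose maximum bundle circumference. Mussels settling later would then be recorded as wrack, and the opening could be credited with growth that never occurred.

In the related Ascophyllum, maximum circumference fits best, but mussels inflate it, and separating byssus-bound shoots breaks them. That rests on unquantified field experience, and for Fucus it is only my suspicion. Check by measuring heavily fouled plants outside the plots before and after removing mussels, and weighing any pieces that break off.

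Unless both effects prove negligible, borrow the Ascophyllum method: record length and the circumference 2–3 cm above the holdfast, at fixed tension, leaving the canopy undisturbed. Bladder wrack has a narrow base, so confirm that this reading is repeatable and improves on length alone. Calibrate on about 200 harvested, cleaned plants, and if the basal predictor passes those checks, adopt it even where maximum girth fits better.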